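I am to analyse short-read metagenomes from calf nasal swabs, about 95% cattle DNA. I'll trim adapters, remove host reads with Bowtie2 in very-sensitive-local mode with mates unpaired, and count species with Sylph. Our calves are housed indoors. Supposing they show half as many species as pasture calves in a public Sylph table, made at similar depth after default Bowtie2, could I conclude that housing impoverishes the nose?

My two groups would pass through cleaning steps of different severity, and my outcome is a tally of things detected. In any such tally, the rare entries rest on scraps of evidence. Discard slightly more and they can vanish, each costing as much as the commonest entry would.

Here the indoor calves get the harsher treatment, so I could blame the barn for a software setting. Short local matches probably either catch bacterial reads or clear out host reads that were supporting false species. I can't say which count would be truer.

So no, I couldn't conclude that yet. In human nasal data, this stricter filter can cut Sylph richness by about two-thirds while overall composition hardly shifts. For cattle that is only a suspicion, but it could explain my whole difference. I'll fetch the pasture reads and run both herds against one cattle reference, once with default end-to-end alignment and once with the strict settings, keeping only intact pairs. For each calf I'll calculate 1 − (strict count / default count), and I'll pursue housing only if the gap appears under both filters.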